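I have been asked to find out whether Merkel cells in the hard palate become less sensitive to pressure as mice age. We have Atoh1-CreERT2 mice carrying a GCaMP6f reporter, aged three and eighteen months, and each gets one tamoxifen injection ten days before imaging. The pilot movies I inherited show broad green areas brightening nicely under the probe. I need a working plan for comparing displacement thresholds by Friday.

Before comparing ages, I need to know what those green areas are. In adult oral epithelium, Atoh1-CreERT2 can put most of its label in non-Merkel cells, probably keratinocytes. These also respond to compression, and their calcium signals are real, so motion controls will pass them. I could end up measuring aging in the wrong cells. Extra tamoxifen is unlikely to improve specificity.

My plan is as follows.

1. I will request VGLUT3-Cre mice with GCaMP6f, since nearly all their labeled palate cells should be Merkel cells. I must watch for labeled sensory fibers.

2. I will stain whole mounts at both ages for GFP and keratin 8 (K8). Double-positive cells divided by GFP-positive cells gives specificity, which decides whether I can attribute responses. Dividing by K8-positive cells instead gives coverage. Where borders blur, I will use areas. Evidence on the Atoh1 problem is limited, so our line can stay if it passes.

3. I will digest the palate in dispase for 1–1.5 hours at room temperature and peel the flat epithelium behind the rugae. It goes basal side down on a coverslip, under about a millimeter of 1.5–2% low-melting agarose, on the inverted microscope.

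4. I will press with a flat probe for one second every 45–90 seconds, going deeper stepwise and expecting thresholds around 100–500 µm.

5. After registration, removal of defocused frames and background subtraction, I will calculate (F − F0)/F0, with F0 as baseline fluorescence. Only single cell bodies about 9–12 µm across count. Irregular patches and cells that never recover are out.

6. I will finish with 75 mM KCl, which should activate nearly all healthy Merkel cells even if only a fifth respond to pressure.

Until their responders are shown to contain K8, I will describe the pilot movies as recordings of labeled epithelial cells.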